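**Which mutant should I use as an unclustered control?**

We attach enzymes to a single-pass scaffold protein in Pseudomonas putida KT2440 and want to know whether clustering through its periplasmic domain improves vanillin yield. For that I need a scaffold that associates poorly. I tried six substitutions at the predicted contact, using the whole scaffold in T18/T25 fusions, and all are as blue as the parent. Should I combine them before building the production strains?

**Best answer**

Hold off on combining them, because you may already have your control. A scaffold held in the membrane can keep the reporter fully on despite a weakened contact, and stacking mutations risks misfolding it.

Retest the singles with the anchor deleted, so that the domain is made in the cytoplasm. Keep everything from the periplasmic end of the membrane helix onward, tag it N-terminally, and mutate both the T18 and T25 copies. Don't add a signal peptide to send it home.

Check that the parent domain is strongly blue and empty vectors aren't. Then look for a mutant that loses color without losing protein on a western. Your earlier plates are no reason to reject it.

This hasn't been broadly validated, so before comparing yields, crosslink the complete scaffold in cells, including the parent, your candidate and an unaffected mutant. Less dimer supports your choice, though it can also mean a shape change. Go directly to crosslinking if the parent domain is negative, needs periplasmic disulfides or cofactors, or clusters through its anchor.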